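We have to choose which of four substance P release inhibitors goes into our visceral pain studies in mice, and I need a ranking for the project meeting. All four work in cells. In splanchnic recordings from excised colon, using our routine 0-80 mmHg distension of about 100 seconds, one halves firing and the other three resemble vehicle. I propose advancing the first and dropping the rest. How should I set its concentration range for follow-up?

Hold off on that choice, because your ranking may be backwards. Substance P makes no detectable contribution to firing during such a short distension. Three selective inhibitors could all resemble vehicle, while the compound that halves firing is probably affecting transduction or excitability. Rank them again under conditions that recruit the peptide.

1. Allocate separate colons to vehicle, each candidate and the NK1 antagonist aprepitant at 10 µM. Add atropine and nifedipine, both at 10 µM, throughout.
2. Pilot an infusion of 1 mL/h, adjusting it until reaching 120 mmHg takes about 10 minutes. Lock that rate for the whole comparison.
3. Before dosing, record two matching responses from 0 to 40 mmHg. These provide a reference that should release little peptide.
4. Pretreat each colon, then run a single 0-120 mmHg distension with treatment still present.
5. Subtract resting firing, divide by the peak increase in the second reference response, and multiply by 100. Take the area under this curve against pressure.
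6. Score each treatment as 100 × (1 − treated area / vehicle area), with a confidence interval, and check for changes in compliance.

Aprepitant should take off something like a third. If it has no effect, fix the stimulus before discarding anything. Favour candidates that approach its effect while sparing your routine ramp. A much larger reduction suggests an additional action, so it should not automatically win.

For the finalists, measure bath substance P with thiorphan and captopril (10 µM each) present to prevent breakdown. This helps separate reduced release from receptor blockade. Then build concentration-response curves with the long distension, expecting a selective compound to plateau at partial inhibition.

Tell the meeting that the evidence behind this assay is still thin and that its top pressure is beyond the physiological range. It can support a mechanism, but pain relief remains to be tested in the animals.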